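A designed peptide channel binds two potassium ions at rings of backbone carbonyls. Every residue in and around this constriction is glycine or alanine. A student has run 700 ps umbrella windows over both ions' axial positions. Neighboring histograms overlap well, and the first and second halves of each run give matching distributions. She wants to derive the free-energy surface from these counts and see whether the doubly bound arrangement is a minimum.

Each window samples a biased equilibrium distribution, provided the unbiased coordinates relax quickly. That fails when a coordinating residue's side chain rarely switches rotamer and shifts its backbone, which calls for separate rotamer-restrained maps. Glycine and alanine have no χ1 rotamers, so that cause is absent here.

With bias Uᵢ at ion positions z, window i therefore gives Pᵢ(z) ∝ exp{−[W(z) + Uᵢ(z)]/kT}. Taking logarithms yields W(z) = −kT ln Pᵢ(z) − Uᵢ(z) + Cᵢ. She should fit the offsets Cᵢ with ordinary WHAM and read the minima directly.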